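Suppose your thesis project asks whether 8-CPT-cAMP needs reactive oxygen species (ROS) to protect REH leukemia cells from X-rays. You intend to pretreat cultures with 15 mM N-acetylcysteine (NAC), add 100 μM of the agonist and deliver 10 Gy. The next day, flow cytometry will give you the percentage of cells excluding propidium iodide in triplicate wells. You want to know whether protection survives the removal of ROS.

Replace the NAC with 100 μM ascorbate before setting up any wells.

**1. Why does this change matter more than any other?**

NAC and 8-CPT-cAMP together drive B-cell precursor leukemia cells into apoptosis without any radiation. At your doses, expect to lose from a third to most of the REH cells within a day. Those deaths would look like lost protection, whether or not ROS had any role in it. A well containing only NAC would give no warning, because the killing needs both compounds. Ascorbate eliminates this extra death in REH cells.

**2. How should the revised experiment be run?**

Prepare vehicle, agonist, ascorbate and ascorbate-plus-agonist cultures at 4 × 10⁵ cells/mL and matched pH, each with an irradiated and an unirradiated set. Give ascorbate for one hour, add 100 μM 8-CPT-cAMP, and deliver 10 Gy 45 minutes later. Read propidium iodide uptake at 24 hours, judging toxicity from the unirradiated wells that received both compounds.

Ascorbate lowers the ROS induced by peroxide, but that has not been established for this treatment. Measure ROS in parallel wells with CellROX Green two hours after irradiation. For a positive control, give cells 25–50 μM hydrogen peroxide for 30 minutes.

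**3. How do the readings answer the thesis question?**

For each treatment, calculate radiation-specific killing as K = 1 − (irradiated viability / matched unirradiated viability). Then calculate protection as 1 − (K with agonist / K without agonist), once with ascorbate and once without it.

If ROS do not fall, the question is still open, so try another scavenger after checking that unirradiated cells tolerate it with the agonist. If ROS fall and protection persists, report evidence against ROS dependence. If both fall, take that as support for dependence and confirm it with a second compatible scavenger.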